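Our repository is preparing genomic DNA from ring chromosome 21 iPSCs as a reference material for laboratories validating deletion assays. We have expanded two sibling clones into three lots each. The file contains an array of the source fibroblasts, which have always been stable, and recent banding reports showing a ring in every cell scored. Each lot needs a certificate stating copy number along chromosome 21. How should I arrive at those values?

Most people would copy the fibroblast coordinates onto the certificate and cite the banding as confirmation. That could leave long stretches wrong by a whole copy. Rings can break and rearrange as iPSCs expand, yet remain visible in every metaphase, and one stable clone does not vouch for its sibling.

Certify each of the six lots from an aliquot of the DNA you will actually ship.

1. Run a copy-number array that includes SNP probes, and compare it with the fibroblast profile.
2. Turn segment log2 ratios L into mean copies using C = 2 × 2^L, with known regions to calibrate compression and noise.
3. Certify one or two copies only where the measurement fits. List gains separately, and report intermediate values as mixtures.
4. Check heterozygosity and the remaining chromosomes. A two-copy, wholly homozygous chromosome 21 indicates ring loss with duplication of the normal homologue, so that lot no longer carries the deletion.

Print the passage on each certificate, and retest after every expansion. Some rings last a long time, but the evidence is too sparse to define a safe passage range.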